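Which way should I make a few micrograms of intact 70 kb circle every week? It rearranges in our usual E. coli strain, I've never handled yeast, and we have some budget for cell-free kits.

I'd first move it to a single-copy BAC backbone in a recA-deficient strain such as DH10B or NEB Stable, grown at 30 °C. Lower copy number often cures rearrangement, and 70 kb is routine for a BAC. Electroporate, screen six to eight colonies by digest, including small ones, and confirm one by long-read sequencing.

Freeze plenty of glycerol stocks and start each culture from those, never from the previous culture. A 500 ml prep with a large-construct kit typically gives 10 µg or more, so one prep could cover a few weeks. Use wide-bore tips, avoid vortexing, store the DNA at 4 °C, and digest a sample of every batch.

If it already rearranges at single copy, or carries genes toxic to E. coli, go cell-free with oriC-based replication cycle reaction amplification. This yields supercoiled circles, but you must add oriC, and you should check kit availability and size limits, since 70 kb may need optimization. Always seed from a verified master stock, because deletion products outgrow the full-length circle.

Phi29 amplification only suits you if linear concatemers will do. I'd skip yeast, since yields are low and it readily recombines repeats.

Sequencing a couple of rearranged clones will help you choose. Breakpoints at repeats suggest recombination, while repeated disruption of one gene suggests toxicity.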